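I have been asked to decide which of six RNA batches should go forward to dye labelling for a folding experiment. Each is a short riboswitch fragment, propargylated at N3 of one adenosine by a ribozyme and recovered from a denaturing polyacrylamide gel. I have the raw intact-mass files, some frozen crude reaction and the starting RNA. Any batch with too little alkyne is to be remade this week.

My decision rests on which peak I count as carrying the alkyne. If I integrate only +38.02 Da, I could reject every good batch. An alkyl group at N3 lets water attack C2 and open the ring, giving a formamide at +56.03. With propargyl, the formyl group is then lost essentially completely during gel purification. The peak to count is therefore +28.03, an aminoimidazole that keeps its alkyne. Had these been methyl or allyl adducts, I would expect only partial conversion.

I will extract all three masses relative to the starting RNA and run the crude material too. A move from +38 to +28 would support the assignment, though the conversion rate is unknown and the stored crude may have changed. A digest read at 260 nm would be a poor tiebreaker, since this nucleoside seems to absorb weakly and can hide under guanosine.

Before committing any dye, I will click a little of each batch to biotin azide with copper catalyst. Batches that show mainly +28 and shift on a gel go forward.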